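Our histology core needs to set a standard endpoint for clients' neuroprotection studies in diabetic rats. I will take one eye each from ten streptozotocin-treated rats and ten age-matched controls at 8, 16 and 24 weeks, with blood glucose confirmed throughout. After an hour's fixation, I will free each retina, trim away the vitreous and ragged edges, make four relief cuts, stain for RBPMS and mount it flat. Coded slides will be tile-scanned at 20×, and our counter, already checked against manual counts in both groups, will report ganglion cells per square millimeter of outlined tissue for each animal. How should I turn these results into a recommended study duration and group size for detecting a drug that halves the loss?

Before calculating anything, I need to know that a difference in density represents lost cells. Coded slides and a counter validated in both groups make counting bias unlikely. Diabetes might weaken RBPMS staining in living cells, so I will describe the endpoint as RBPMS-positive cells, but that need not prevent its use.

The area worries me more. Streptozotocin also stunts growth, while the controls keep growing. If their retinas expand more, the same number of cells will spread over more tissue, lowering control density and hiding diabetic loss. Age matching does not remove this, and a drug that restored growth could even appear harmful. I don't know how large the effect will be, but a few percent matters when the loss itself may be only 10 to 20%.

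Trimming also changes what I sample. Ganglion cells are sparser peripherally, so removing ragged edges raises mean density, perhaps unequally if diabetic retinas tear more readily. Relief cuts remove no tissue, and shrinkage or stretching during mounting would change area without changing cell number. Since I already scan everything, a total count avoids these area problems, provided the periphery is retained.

That condition is doubtful, because deciding not to trim will not stop a retina tearing. What can I measure that stays the same when an edge goes missing? A total falls and whole-mount density rises, but density in a region that every mount retains is unaffected.

My endpoint will therefore be cells per square millimeter within the largest disc-centered radius preserved in all the coded mounts, excluding the gaps at relief cuts. It will say nothing about the outer rim. Unequal growth could still shift it, so I will measure each eye before dissection and qualify the recommendation if the groups differ.

From one such value per rat, I will calculate the group difference, D, and standard deviation, s, at each age. Detecting half the loss with 80% power at a two-sided 5% level takes about 63 × (s/D)² rats per arm. I will recommend the earliest duration that remains affordable with a cautious value of D and an allowance for attrition.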